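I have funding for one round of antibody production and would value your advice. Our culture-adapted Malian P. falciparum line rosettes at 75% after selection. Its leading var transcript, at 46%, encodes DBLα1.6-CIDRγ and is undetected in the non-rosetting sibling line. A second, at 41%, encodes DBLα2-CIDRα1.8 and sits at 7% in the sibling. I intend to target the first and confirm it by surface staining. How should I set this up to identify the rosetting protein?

Choosing the line-specific transcript and confirming by staining is standard, but it cannot expose a passenger. Should your parasites carry both proteins on each cell, antibodies to either would stain in step with rosetting. Your first candidate has the more typical head structure, yet some DBLα2-CIDRα1.8 variants mediate rosetting, and 7% expression in the sibling excludes nothing.

Use your single round on both. Express each NTS-DBLα and each neighboring CIDR, and immunize with them separately. While waiting, compare their binding to uninfected erythrocytes by cytometry, beginning at 100 µg/ml for an hour on ice, with known rosetting and non-rosetting domains as references.

When the IgG arrives, stain both lines and run the anti-NTS-DBLα preparations in parallel disruption assays at 0.1–100 µg/ml for an hour at 37°C. Include an unrelated variant's IgG. Credit the protein that passes all three tests, and regard one that only stains as a likely passenger.

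Few lines have shown signs of carrying two variants, so verify double reactivity with your CIDR antibodies, cross-adsorption and two-color staining.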